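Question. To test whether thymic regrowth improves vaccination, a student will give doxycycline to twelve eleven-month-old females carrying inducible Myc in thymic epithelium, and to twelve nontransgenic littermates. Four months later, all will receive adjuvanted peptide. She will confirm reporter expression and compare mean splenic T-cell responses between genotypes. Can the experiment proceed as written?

Model answer. The design assumes that everything carrying a construct responds to it. Where only a minority does, the silent majority makes a strong effect look slight. Yeast binding assays sometimes show this pattern, with so few colonies registering a true interaction that pooled growth is unconvincing.

Here, expect only about four transgenics to regrow their thymi. Any benefit would appear at a third of its size and could be dismissed.

The plan needs revising, because regrowth occurs in roughly a third of mice and the reporter is equally expressed in the failures. She should induce at least 36, calibrate ultrasound against thymic cellularity in separate unvaccinated mice, and classify every animal before vaccination. Enlarged transgenics, unenlarged transgenics, littermates and added young controls should then be analysed separately.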